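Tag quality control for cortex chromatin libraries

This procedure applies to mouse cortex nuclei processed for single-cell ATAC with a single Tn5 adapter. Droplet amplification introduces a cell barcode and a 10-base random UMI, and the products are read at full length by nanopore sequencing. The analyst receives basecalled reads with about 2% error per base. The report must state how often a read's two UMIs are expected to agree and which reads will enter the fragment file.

A quick calculation would put agreement at 4^(−10), about one in a million, and condemn a healthy library. In fact, expect agreement in something like 80% of reads barcoded at both ends. The likely explanation is a temporary hairpin between a strand's complementary adapters, in which the bare 3′ end copies the 5′ tag. The insert remains single.

1. Locate the terminal tags and reverse-complement one, so that copies can be recognized. Resolve cell barcode errors using both ends. Hold back pairs that cannot be reconciled, as they may be chimeric.
2. Tabulate UMI edit distances within reads. Copies form a spike at zero with a tail of errors, whereas tags from separate primers form a smaller, distant hump.
3. Set the match threshold in the valley, at a distance that few pairs meet after UMIs are shuffled within cells. Tolerance is necessary because only (1−e)^(2L) of true copies read identically. For error e = 0.02 and length L = 10, that is about two thirds.
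4. Send matched, unmatched and single-barcode reads to the fragment file. This step matters most, since the matched class can be half of everything usable. Restrict mutual UMI correction to that class, because merging unrelated UMIs creates false ones.
5. Define duplicates by cell barcode and insertion coordinates. Tally the UMIs in each group before using them for counting, since further priming can relabel a fragment even when its ends agree.
6. Validate the classes. Matches should be far above the shuffled level, carry many different UMIs and align once, while the distant hump should follow the shuffled distribution. Flag inserts followed by their own reverse complement as artifacts. If agreement is low, inspect the parser and orientation first.
7. Record the observed split. The guide figure comes from only one microfluidic platform, and primer concentration, fragment length and cycling may move it.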